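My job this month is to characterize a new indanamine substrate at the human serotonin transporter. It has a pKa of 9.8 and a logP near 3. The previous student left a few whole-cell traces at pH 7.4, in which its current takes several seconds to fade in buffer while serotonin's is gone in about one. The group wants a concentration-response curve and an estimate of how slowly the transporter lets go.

A base this greasy can load the cell by diffusion, inhibit from inside and trickle back out. Fitting those old tails might just tell me how fast the cell empties.

I will start afresh with the bath at pH 5.5 and a potassium gluconate pipette at pH 7.2. Once I know serotonin's Km has moved only modestly, I can apply five-second pulses at −60 mV, scale to 10 µM serotonin and fit I = Imax·C/(Km + C).

A tidy curve will tempt me to trust the tails, but enough amine may still enter to feed rebinding. I therefore need to jump from five to ten times Km into 100 µM cocaine at pH 5.5, within 100 ms, catching transporters as they face outward. Serotonin gets the same treatment and the same single-exponential fit.

If both decay near 3 s⁻¹, the whole difference was rebinding, and I can only say that release keeps up with the return step. If mine still lags, slow release or a slow conformational change becomes credible.

Reports from other labs are mixed, so this needs checking locally against buffer washout and with tenfold more substrate.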